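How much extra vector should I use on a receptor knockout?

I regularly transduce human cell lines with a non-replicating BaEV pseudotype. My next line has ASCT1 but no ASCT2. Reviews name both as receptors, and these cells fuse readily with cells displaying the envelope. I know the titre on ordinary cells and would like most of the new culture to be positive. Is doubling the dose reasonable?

Doubling is very unlikely to be enough. Human ASCT1 can support strong fusion between cells while admitting hardly any BaEV vector. Your titre largely measures ASCT2 entry, and without it a dose that normally labels most cells may label well under 1%. Think of a roughly thousandfold loss. That estimate has a thin basis and varies by clone, so check yours.

For simple delivery, switch to VSV-G. Otherwise, run a dose series on the exact line, alongside identically handled parental and double-knockout cells. Aim to record about 100 positives, then subtract the double-knockout background to get the fraction f.

Your relative efficiency is r = −ln(1 − f)/MOI, and other doses within the series should give f = 1 − exp(−r × MOI). If you resort to sorting, the input must be the desired yield divided by (f × recovery). Recheck the receptors on whatever you grow out.

This warning concerns human ASCT1 on its own. Cells retaining human ASCT2 escape the penalty, and mouse ASCT1 supports entry well.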